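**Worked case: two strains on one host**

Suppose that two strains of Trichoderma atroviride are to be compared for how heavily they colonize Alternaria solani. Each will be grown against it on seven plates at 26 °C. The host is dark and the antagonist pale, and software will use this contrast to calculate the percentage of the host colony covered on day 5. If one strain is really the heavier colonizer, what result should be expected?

Telling the two fungi apart is the obvious concern, but their contrasting colours take care of it.

The weakness lies in classifying each point as occupied or empty when the quantity of interest can accumulate at that point. Such a measure stops responding as soon as the point is filled, and it never responds to material hidden from view.

Here a pale pixel counts once, whether it shows a thin veil of Trichoderma or a dense felt. Dark pixels count as uncolonized, although on some hosts Trichoderma advances underneath, along the agar. The heavier colonizer will stand out if it also spreads farther on top. Otherwise the percentages can match, and the strains will wrongly be called equivalent.

Since equal coverage does not establish equal colonization, the comparison should rest on Trichoderma DNA. Harvest the full depth of mycelium within each Alternaria outline, excluding antagonist outside it. Weigh, freeze and homogenize the harvest, and extract a weighed portion. Perform absolute qPCR with specific primers whose target has equal copy number in both strains.

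Fit Cq = a + b × log10(copies) to tenfold standards, and use the line to find N, the copies per reaction. Copies per colony are N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Compare the log10 totals with plates as replicates, reading a mean difference d as a 10^d-fold change.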